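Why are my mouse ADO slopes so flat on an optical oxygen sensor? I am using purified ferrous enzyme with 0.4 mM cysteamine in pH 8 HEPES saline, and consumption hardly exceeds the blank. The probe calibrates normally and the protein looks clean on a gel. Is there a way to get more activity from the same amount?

Make the reaction 55% glycerol by volume, using 688 µL of 80% stock per mL. At your substrate level, expect roughly sevenfold faster turnover than plain buffer allows, apparently because glycerol favors cysteamine binding to iron through both sulfur and nitrogen. Low percentages do little, and sucrose, PEG-200 and BSA actually inhibit. Equilibrate with air and recalibrate the probe in each medium. Evidence is limited, so check 0, 40 and 55% against enzyme-free blanks and confirm by measuring hypotaurine. Afterwards, keep glycerol identical between runs you compare.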